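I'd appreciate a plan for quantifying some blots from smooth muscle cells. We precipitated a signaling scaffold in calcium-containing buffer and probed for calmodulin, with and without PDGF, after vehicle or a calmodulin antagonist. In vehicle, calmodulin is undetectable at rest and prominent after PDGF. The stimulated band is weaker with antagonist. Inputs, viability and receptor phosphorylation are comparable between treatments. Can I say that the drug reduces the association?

Most people would first compare calmodulin per precipitated scaffold between the stimulated samples, and that is right here. The comparison becomes misleading when a stimulus dismantles a resting complex and a drug preserves it, as CGS9343B does for calmodulin–KSR1 after EGF. Your complex appears only after PDGF, so there is no such release to block.

Subtract background, calculate the ratios from unsaturated exposures, and compare antagonist with vehicle across at least three independent experiments. Show the resting lanes alongside. If the decrease holds, report that the drug reduces PDGF-induced association.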